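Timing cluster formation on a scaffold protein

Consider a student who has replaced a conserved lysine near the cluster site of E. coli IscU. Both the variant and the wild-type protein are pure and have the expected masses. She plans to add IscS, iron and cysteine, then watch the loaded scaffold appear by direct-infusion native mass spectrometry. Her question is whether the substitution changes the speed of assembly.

Her most consequential decision is the buffer, because the enzyme must work in whatever is sprayed. Conventional ammonium acetate inhibits IscS and may conceal a difference by starving both scaffolds of sulfur. The appropriate medium is deoxygenated 200 mM ammonium formate at pH 8.0.

The proteins are exchanged into it below 2 ppm oxygen, with both scaffolds equally depleted of zinc. Assembly begins when 0.2 µM IscS joins 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT. Additional enzyme generates interfering sulfur adducts.

Formate still supports slower assembly than 50 mM Tris, 150 mM NaCl, pH 8.0. She therefore first measures anaerobic absorbance at 456 nm in both media. The ratio of initial slopes estimates the inhibition, and the two scaffolds should keep their order.

Only then does she infuse fresh reactions for 25–30 minutes, recording the dead time. The fraction of IscU carrying an extra 174–176 Da should follow the optical curve. The result is a relative rate in formate and should not be read as physiological.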